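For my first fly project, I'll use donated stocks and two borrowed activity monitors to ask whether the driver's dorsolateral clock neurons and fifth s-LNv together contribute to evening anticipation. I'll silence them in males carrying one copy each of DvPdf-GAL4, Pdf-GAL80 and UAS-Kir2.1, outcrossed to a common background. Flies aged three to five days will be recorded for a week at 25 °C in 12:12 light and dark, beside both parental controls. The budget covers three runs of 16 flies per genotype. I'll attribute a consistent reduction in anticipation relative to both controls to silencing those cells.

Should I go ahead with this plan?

The numbers and layout are reasonable. Forty-eight flies fit in two standard monitors, three runs allow a check on consistency, and the outcrossed parental controls cover most insertion effects and leaky Kir2.1 expression. Lights-off provokes a startle response, but that should not confuse a measure of the activity rise beforehand. Kir2.1 will also act during development, which limits claims about adult function without defeating the question as posed.

The more serious risk is that DvPdf-GAL4 also drives strongly in the PDF-positive ventral neurons. Everything depends on one copy of Pdf-GAL80 suppressing it there, and I am not sure it will do so completely. Those neurons do more than promote morning activity, because they also help set the timing of the evening cells. Partly silencing them could advance the evening rise, so an index calculated over a fixed window before dusk could fall even though the flies still anticipate. Neither parental control has GAL4 driving Kir2.1, so neither would expose this, and the artefact could repeat in all three runs.

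Preserved morning anticipation would be reassuring, but it is often weak under these conditions and could survive partial silencing. Looking at the cells is more direct. Conveniently, the commonly used Kir2.1 carries a GFP tag, so the experimental flies can probably report their own expression. The donor can confirm this; an untagged version would need a UAS-GFP reporter crossed in.

Go ahead, but before spending the first run, stain about ten brains from experimental males raised at 25 °C for GFP and PDF. Look for GFP in the intended dorsolateral cells and fifth s-LNv, with none in the PDF-positive neurons. If that is the pattern, run the experiment as written. If the PDF neurons are labelled, add a second Pdf-GAL80 copy and confirm suppression before recording.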